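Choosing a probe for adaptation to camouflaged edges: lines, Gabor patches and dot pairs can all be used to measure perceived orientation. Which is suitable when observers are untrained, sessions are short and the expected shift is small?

I would use a short line, flashed briefly, and ask whether it tilts left or right of vertical. Untrained observers understand that immediately and judge it precisely. A line is also broadband, which helps when you don't know which spatial scale the camouflaged edge adapts.

Start with a line 2 to 3 degrees long, antialiased and at modest but clearly visible contrast, centered where the edge was. Show it for about 100 ms after a 200 ms gap. Adapt at 15 degrees from vertical for 30 to 60 seconds, with top-ups of about 4 seconds. Use a circular aperture to hide the screen edges, and refresh the camouflage texture regularly so that its local elements don't drive the effect. Draw the line on a fresh sample of that texture with no edge in it, because switching to plain gray can weaken a tilt aftereffect even at the same mean luminance.

Give about 20 practice trials with feedback, then run 80 to 100 trials per adaptor direction without it, using two interleaved staircases. That takes roughly 20 minutes, including a rest between directions. Counterbalance the order and take half the difference between the two PSEs as the aftereffect. This cancels each person's bias in perceived vertical and saves a baseline block. Expect to rely on the group mean if the shift is below a degree.

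A Gabor is better when you want to control spatial frequency or test tuning, although a poorly chosen frequency can miss the effect. Dot pairs are useful when you want a probe with no continuous luminance contour, for example to test whether adaptation transfers to implied orientation. They tend to give noisier judgments, so I would keep them for longer sessions or practiced observers.

The main risk with any of the three is weak transfer from a camouflaged edge to a luminance probe. How much a matched background helps with your texture is uncertain, so compare it with gray in a pilot, checking that the line stays easy to judge. Pilot a few people with an ordinary luminance edge as a positive control too. If that produces a shift and the camouflaged adaptor doesn't on either background, try a probe that is itself a camouflaged edge, shown for longer and with extra practice.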